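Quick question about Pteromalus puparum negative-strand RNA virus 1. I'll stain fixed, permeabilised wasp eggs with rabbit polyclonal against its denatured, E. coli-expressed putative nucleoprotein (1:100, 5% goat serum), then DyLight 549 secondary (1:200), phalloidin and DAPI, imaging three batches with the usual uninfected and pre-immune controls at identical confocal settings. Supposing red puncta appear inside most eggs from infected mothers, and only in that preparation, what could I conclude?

Let's ask what else could make a red dot in an egg. Yolk and chorion can autofluoresce, and a polyclonal at 1:100 could bind wasp proteins. To explain our result, though, that background would have to appear only when infected eggs meet immune serum. Autofluorescence or sticky secondary antibody should also show in infected eggs given pre-immune serum, while cross-reaction with ordinary wasp proteins should show in uninfected eggs. Both controls are blank at identical settings, so we can reasonably dismiss those explanations.

We could imagine something more selective. The antigen came from E. coli, so the serum might recognise a bacterial symbiont carried only by the infected stock. That needs both a difference in symbionts and strong cross-reactivity, and nothing here points to either. It is much less likely than the antibody finding its intended target. Raising it against denatured protein is also little worry, because that would mainly risk a missed signal, and we have a signal.

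Next we need the dots to be inside, since viral material from the mother's reproductive tract could coat an egg. Confocal sections can readily separate the surface from the deeper cytoplasm, with phalloidin marking the cortex and DAPI providing nuclear landmarks. Puncta in interior planes are not explained by a surface coat.

So we can conclude that the putative viral nucleoprotein is present inside most eggs from infected mothers, which is good evidence that the virus passes from mother to offspring through the egg. The puncta probably represent nucleocapsids or accumulations of nucleoprotein. We cannot equate each with an infectious particle, infer replication in the egg, or take the fraction stained as the transmission rate. RT-PCR on offspring reared from those mothers would show how often the infection becomes established.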